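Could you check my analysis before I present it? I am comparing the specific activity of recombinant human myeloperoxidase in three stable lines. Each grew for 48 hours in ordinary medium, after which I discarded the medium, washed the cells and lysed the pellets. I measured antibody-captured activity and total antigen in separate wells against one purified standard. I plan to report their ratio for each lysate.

These readings come from enzyme held inside the cells, with one assay counting working molecules and the other counting all of them. That ratio can mislead for secreted myeloperoxidase, which peroxide in the medium inactivates to a different degree in each line. You assayed washed pellets, however, and protecting the medium with catalase does not raise intracellular specific activity.

Go ahead with your plan. Confirm that the readings fall within their standard curves, correct for dilution, and calculate 100 × active / total. Present the replicate values as intracellular relative specific activity.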